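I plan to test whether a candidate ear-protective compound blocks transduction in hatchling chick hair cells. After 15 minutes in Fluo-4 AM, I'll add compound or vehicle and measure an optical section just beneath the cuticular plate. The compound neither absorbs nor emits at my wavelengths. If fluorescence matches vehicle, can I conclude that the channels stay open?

**Best answer:** Optical interference is the usual objection, but your compound's spectrum disposes of it. I'd look at whether everything in that section is able to change. A large, indifferent pool can bury a real response in a small one. Trypanosomes fed carbon-13 acetate seem to make no fatty acids, probably because the existing stock swamps the newly labelled molecules.

Your section runs through a zone crowded with mitochondria and vesicles, which apparently trap dye. It stays bright when transduction stops, even after short loading at room temperature. A flat result could therefore make you dismiss a good blocker.

Read the lower half of the cell, where breaking tip links roughly halves fluorescence. Collect full-depth stacks, reslice them lengthwise, and measure from mid-soma to just inside the base, below any puncta. Include 100 µM tubocurarine, which should leave about 0.4 of control in 0.5 mM calcium, and interpret a negative only if that control works.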